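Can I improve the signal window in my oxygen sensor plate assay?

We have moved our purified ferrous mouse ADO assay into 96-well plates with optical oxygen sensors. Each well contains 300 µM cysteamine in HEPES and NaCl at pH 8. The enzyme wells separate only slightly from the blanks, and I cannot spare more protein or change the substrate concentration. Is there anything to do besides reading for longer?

Try 55% glycerol by volume in air-equilibrated buffer. Longer reads leave the enzyme just as slow, whereas this should increase kcat/KM around sevenfold, apparently by promoting two-point cysteamine binding at the iron. Low percentages offer little, and you should avoid BSA, sucrose and PEG-200 because they suppress activity.

The effect is not widely replicated, so compare wells at 0, 40 and 55%, each with matched blanks and sensor calibration. Glycerol also slows oxygen replenishment, so confirm the gain by assaying hypotaurine. Then use one percentage across every plate.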